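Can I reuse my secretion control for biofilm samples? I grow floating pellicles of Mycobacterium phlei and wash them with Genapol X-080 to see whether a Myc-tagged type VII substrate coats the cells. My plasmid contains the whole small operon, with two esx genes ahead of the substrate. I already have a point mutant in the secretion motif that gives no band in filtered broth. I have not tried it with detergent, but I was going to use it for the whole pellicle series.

Release into broth and extraction by detergent can have different requirements. Your mutant could be missing from the filtrate and still give a full-strength Genapol band, which you would then mistake for background.

If you build one control, cut both esx genes out of the original plasmid. That can clear both fractions without stopping production. Retain the promoter and everything belonging to the substrate, including its ribosome-binding site, normal motif and Myc tag.

Before the series, grow pilot pellicles and blot unextracted cells, broth, Genapol wash and washed pellet. You want convincing substrate in the deletion cells and none in the wash or broth. Don't expect it to pile up inside. Reprobe for a cytoplasmic marker to catch lysis and a resident surface protein to confirm normal export and extraction.

This advice has little evidence behind it, so include your point mutant in the pilot. If it meets the same criteria, it is fine too. If neither does, try a mutant of the secretion machinery. Back up any coating claim by immunostaining intact cells.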